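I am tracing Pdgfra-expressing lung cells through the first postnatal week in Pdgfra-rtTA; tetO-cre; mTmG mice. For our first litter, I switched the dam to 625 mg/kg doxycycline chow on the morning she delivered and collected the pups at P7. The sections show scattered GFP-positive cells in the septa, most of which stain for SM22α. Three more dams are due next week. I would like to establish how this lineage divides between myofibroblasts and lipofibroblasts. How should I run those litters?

A cell turns green only when enough doxycycline reaches it for rtTA to switch on Cre and recombine the reporter. Your sections therefore reflect drug delivery as well as Pdgfra expression. Newborns eat no chow, and milk probably supplies too little drug, so your scattered cells may be a small part of the lineage. The most important change is to inject the pups themselves.

1. Leave the pregnant dams on ordinary food. Prenatal exposure labels additional lineages, including some endothelium.
2. At P0, weigh every pup and give one intraperitoneal injection of doxycycline at 100 mg/kg. The volume in µL equals dose (mg/kg) × weight (g) ÷ concentration (mg/mL). With a convenient solution of 10 mg/mL in sterile saline, a 1.4 g pup receives 14 µL. Use a 30-gauge or finer needle and watch for leakage.
3. Feed the dams 625 mg/kg doxycycline chow from P0 until collection at P7. The label will represent driver activity across that week, so do not call it a pulse at birth.
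4. Examine undosed pups of the same genotype, which should have only rare green cells.
5. Measure efficiency in the first injected litter as the fraction of PDGFRα-positive cells that carry GFP.
6. Measure fate separately, as the fraction of GFP-positive cells carrying SM22α or ADRP. Expect mostly SM22α-positive myofibroblasts and a small minority of ADRP-positive lipofibroblasts. Sparse labeling could give the same split, so this cannot replace step 5.
7. If coverage is poor, review your injection technique first, then pilot repeat dosing.

The advantage of injection is reportedly large, but the evidence is thin and the milk explanation is presumed. You can check the gain by scoring efficiency in your existing sections and comparing it with that of the injected pups.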